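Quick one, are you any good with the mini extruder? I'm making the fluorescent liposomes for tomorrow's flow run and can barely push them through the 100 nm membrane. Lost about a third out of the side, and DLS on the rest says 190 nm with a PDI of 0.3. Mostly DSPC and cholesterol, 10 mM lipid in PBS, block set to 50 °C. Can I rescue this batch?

Yes, you can probably rescue it. Your block is most likely too cold: DSPC melts at about 55 °C, and even with cholesterol it extrudes much more easily at 65 °C. The back pressure would explain the leak, and incomplete extrusion the large, broad size.

Warm the suspension at 65 °C for 20 to 30 minutes, protected from light, vortexing occasionally. Meanwhile, rebuild the extruder with a fresh membrane and wetted filter supports, checking the O-rings and syringes for damage. Pass PBS through first to test the seal and fill the dead volume. If that leaks, reseat the assembly or replace the seals before risking more sample.

Let the loaded syringe sit in the hot block for 10 minutes, since the sample lags behind the thermometer. Make 11 slow passes through a 200 nm membrane, then 21 through a fresh 100 nm one. The odd number leaves your product in the clean syringe. Aim for roughly 110 to 140 nm with a PDI around 0.1 or below.

If PBS passes easily but the hot sample does not, large multilamellar vesicles are probably clogging the membrane. Dilute to 5 mM and do five freeze and thaw cycles between liquid nitrogen or dry ice and the 65 °C bath. A few minutes of warm bath sonication also helps, especially if you have no 200 nm membrane. Persistent crystals or clogging suggest undissolved cholesterol, in which case make a fresh film at 30 to 40 mol% cholesterol and hydrate at 65 °C.

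This assumes a lipid dye and no attached protein. An encapsulated dye will leak on heating and need a desalting column afterwards, and proteins are best coupled after extrusion. Store the batch dark at 4 °C and repeat the DLS in the morning. Save a little before you restart, so you can compare fluorescence and correct tomorrow's dose for further losses.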